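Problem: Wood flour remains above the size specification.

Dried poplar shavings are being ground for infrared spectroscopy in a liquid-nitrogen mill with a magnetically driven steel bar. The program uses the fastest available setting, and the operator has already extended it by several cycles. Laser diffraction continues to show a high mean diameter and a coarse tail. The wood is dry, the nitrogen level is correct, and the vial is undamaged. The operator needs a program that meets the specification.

Likely cause: Readings like these can arise when the bar is driven faster than its most effective rate. It may be pulled back before completing a stroke, delivering frequent but feeble impacts, while prolonged running may pack fine particles into clumps. Both explanations are conjectures. In practice, counting impacts can point the wrong way, and an overly fast setting can cost about a factor of two in size that more cycles do not recover.

Remedy: Lower the rate before making any further change to the time.

1. Return to a baseline of four 3-minute cycles at 10 per second. Cool for 5 minutes beforehand and for 1 minute between cycles.
2. Repeat with unground shavings at 8, 12 and 15, always at the usual working load. The optimum can be sharp, so explore closely around the most promising value.
3. Obtain the surface-weighted mean for each run from D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ the volume fraction at diameter dᵢ. Favor the rate that minimizes it, and use D90, the 90th-percentile diameter, to see whether the coarse tail has shrunk.
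4. With the rate fixed, step the length of the four cycles from 1 to 5 minutes. Save the first setting on the flat part of the curve.
5. Reproduce the result on independent loads, including the rates just above and below.

If no wood can be spared, use four 4-minute cycles at 10 per second as an unverified fallback. Do not roast the shavings to help them break, since chemical changes would affect the spectra.

Limits: Support for this remedy comes from a single root material and instrument, with uncertain replication. If slower settings prove no finer, look for another cause. Revisit the rate after switching material, vial or load, and do not copy these values to a ball or rotor mill.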